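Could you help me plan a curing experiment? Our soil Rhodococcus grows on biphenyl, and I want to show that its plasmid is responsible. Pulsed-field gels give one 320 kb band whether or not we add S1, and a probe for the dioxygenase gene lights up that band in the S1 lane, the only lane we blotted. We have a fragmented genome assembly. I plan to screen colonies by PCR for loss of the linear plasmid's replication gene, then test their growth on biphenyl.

Going straight to curing could assign the trait to the wrong replicon. The dioxygenase might lie on a second, circular plasmid that stays in the untreated well and reaches 320 kb only after S1. Your "cured" colonies could keep that circle, or lose it unnoticed. Your gel cannot say whether it exists, so settle that first.

1. Identify candidate replicons among all the unplaced contigs. Test possible circles with outward PCR and sequence the junctions.
2. Repeat the blot with both lanes and their wells. Use the dioxygenase probe and a probe for each replicon, checked for cross-hybridization. This matters most: if the dioxygenase signal stays in the untreated well and bands only after S1, it belongs to a retained circle, and your untreated band is something else.
3. Verify the word "linear," since circles sometimes band untreated. One cut well inside the putative ends leaves a circle full length but splits a linear plasmid in two. Probe both sides to see both pieces.
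4. Now cure, tracking every confirmed replicon and the dioxygenase gene by separate PCRs. Compare growth according to what each derivative actually lost.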